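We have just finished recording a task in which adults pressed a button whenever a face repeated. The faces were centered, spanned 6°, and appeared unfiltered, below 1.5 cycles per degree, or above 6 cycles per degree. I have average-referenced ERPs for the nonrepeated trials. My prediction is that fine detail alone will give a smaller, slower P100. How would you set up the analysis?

Take care, because the conventional electrodes could appear to confirm your prediction for the wrong reason. At O1, Oz and O2, small central high-pass faces can yield a negative deflection, whose later rebound may pass for a weak, delayed P100.

1. Specify PO7 and PO8 for all face types.
2. Examine each type's grand average at these five electrodes, alongside voltage maps near 100 ms. Averaging the types together can bury an inversion. Other labs' results are mixed, so this is your check. Retain sites with a positive peak for every type, regardless of effect size.
3. Set your prediction aside when choosing the window. Earlier, later, larger and smaller high-pass P100s have all been described. Use 60 to 140 ms initially, stretching it for all types if a peak approaches or passes the end.
4. Take the voltage and time of the highest local maximum for each person, type and site. Flag absences, and verify that picks precede the N170 at P7 and P8.
5. Run a repeated-measures analysis of spatial frequency by hemisphere on both measures.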